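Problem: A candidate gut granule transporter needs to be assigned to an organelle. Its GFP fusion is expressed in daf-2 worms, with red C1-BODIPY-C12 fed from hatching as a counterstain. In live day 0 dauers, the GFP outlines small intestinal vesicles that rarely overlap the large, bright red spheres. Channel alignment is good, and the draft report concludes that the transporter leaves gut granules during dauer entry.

That conclusion probably mistakes lipid droplets for gut granules. Although the counterstain highlights granules in late non-dauer larvae, it mainly highlights droplets in new daf-2 dauers, so the transporter may never have moved.

Label daf-2; glo-4 animals, which lack gut granules, and photograph them beside daf-2 controls on dauer day 0, keeping dye and exposure identical. If the red spheres remain, they cannot serve as your granule reference, and you need an independent marker. If they are lost, the granule interpretation is probably sound.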